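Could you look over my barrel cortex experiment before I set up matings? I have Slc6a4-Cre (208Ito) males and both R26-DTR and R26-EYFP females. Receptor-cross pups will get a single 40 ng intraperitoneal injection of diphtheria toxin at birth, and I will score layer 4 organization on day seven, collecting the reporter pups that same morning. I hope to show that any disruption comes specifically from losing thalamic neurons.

Collect some reporter pups at birth too. You should see faint layer 6 labeling that is gone by day seven, and you should expect the toxin to halve, roughly, the Tbr1-positive neurons there. Your planned images would hide that involvement.

After ablation, count everything labeled at either age, using 850 μm wide strips for cortex. Report 100 × ablated count / control count, with injected Cre-negative littermates as the controls.

Stain depleted off-target populations for the receptor at birth, since direct killing is the likely, though unproven, explanation in layer 6. For timing, stain separate pups daily for dying cells. Expect a variable, severalfold rise in layers 5–6 around days five and six, but judge the deficit from survivors.

Then separate the lesions. Electroporate the receptor into thalamus at embryonic day 11.5 and dose at birth, reading only the direction of the effect because transfection varies. Bench experience suggests that cortical electroporation at that age can target layer 6 alone. Attribute the disruption to the thalamus if the thalamic lesion reproduces it and a comparable layer 6 depletion does not.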